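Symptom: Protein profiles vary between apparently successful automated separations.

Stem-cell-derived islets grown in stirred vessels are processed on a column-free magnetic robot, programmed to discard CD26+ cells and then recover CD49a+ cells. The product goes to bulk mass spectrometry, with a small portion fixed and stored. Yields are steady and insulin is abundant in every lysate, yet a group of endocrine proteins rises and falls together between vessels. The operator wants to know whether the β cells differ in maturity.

Possible cause: The robot selects on the same markers as a manual sort, so it can likewise recover δ cells together with β cells. A changing δ share then looks like protein regulation. Abundant insulin does not rule this out, and staining insulin with NKX6.1 or SLC18A1 leaves δ cells unrecognized.

Test: Spread the stored cells at low density and label insulin and somatostatin, with a DAPI counterstain. Classify about 500 cells per vessel as having either hormone alone, both or neither. The δ share, p, is the somatostatin-only count divided by the total count, n. Its 95% counting margin is about 1.96 × √(p(1−p)/n). Evidence for this carryover is uneven across laboratories, so confirm it on your instrument before accepting the explanation.

Remedy: If the variable proteins track p, treat cell composition as a likely contributor, and adjust for p when you have enough vessels. Before calling any protein a β maturity marker, co-stain it with insulin and with somatostatin. If δ cells are scarce throughout, investigate other causes.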